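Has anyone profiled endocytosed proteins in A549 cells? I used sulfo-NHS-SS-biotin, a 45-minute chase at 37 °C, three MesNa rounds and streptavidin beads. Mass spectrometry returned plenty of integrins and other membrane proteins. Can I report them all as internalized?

Not yet, because surface label that outlasts MesNa looks just like uptake. Its amount differs between labs, so compare your chased cells with labeled, stripped cells that never left the ice. Where that background is appreciable, add 25–50 µg/mL free streptavidin to intact cells for 30 cold minutes after stripping and quenching. Wash extensively, then lyse. Run the ice control the same way and subtract its peptide areas individually. The block may not transfer to every system, so check that it brings control staining down to unlabeled levels and leaves intracellular staining intact.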